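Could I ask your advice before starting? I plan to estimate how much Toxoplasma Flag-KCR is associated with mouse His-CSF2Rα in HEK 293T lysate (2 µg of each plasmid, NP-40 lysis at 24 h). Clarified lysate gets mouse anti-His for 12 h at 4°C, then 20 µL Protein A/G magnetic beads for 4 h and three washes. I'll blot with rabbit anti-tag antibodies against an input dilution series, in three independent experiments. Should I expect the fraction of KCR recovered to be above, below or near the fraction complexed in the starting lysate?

The quantity sought is the share of soluble KCR bound to CSF2Rα when the lysate is made. Any protein in the clarification pellet is missing from both input and precipitate, so it limits what the result describes without biasing the ratio, provided the input is taken after the spin.

During the 16 hours with antibody and beads, complexes can dissociate, be proteolysed or form anew. Lysis mixes previously separate compartments, but that association is largely already part of the lysate, and further net gain would need slow binding or strong enrichment on the beads. Capture then brings definite losses. Some His tags will be inaccessible or clipped, some receptor will escape the antibody, and some antibody will miss the beads. Each leaves complexed KCR in the supernatant. The three washes remove free KCR, so anything that dissociates is mostly lost for good, and incomplete elution leaves more behind. These losses multiply: as a rough illustration, 60% capture, 60% survival through washing and 90% elution recover only a third of the complex.

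Working the other way, overexpressed KCR could stick to beads or antibody. To reverse the bias, this would have to exceed all the genuine complex lost. Background on washed magnetic beads in detergent is usually a small fraction of input, so it should matter only if very little KCR is complexed. Lysate expressing KCR alone, treated with the same anti-His and beads, would measure it. At the blot, rabbit detection largely avoids mouse IgG bands, and the dilution series handles nonlinearity, but neither restores lost material.

The recovered fraction should therefore be below the fraction complexed, possibly severalfold, and is best reported after background subtraction as a likely lower bound. Measuring receptor recovery on the same blots allows a correction for incomplete capture, although dissociation during washing remains uncorrected.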